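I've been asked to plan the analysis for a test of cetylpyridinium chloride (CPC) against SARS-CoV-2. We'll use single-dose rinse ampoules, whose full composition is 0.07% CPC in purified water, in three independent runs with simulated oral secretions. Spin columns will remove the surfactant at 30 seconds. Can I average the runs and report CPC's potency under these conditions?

Most people would ask whether killing continues past the nominal time, but the columns end the exposure. I pause instead at crediting a product's result to one compound. Abundant additives can restrain an active while doing nothing visible themselves. Benzoate does this to CPC, probably through micelle formation, and a rinse containing it can leave around a hundred times more virus. With such a product I'd have to test CPC alone and add the excipients back.

But that requires an excipient, and these ampoules hold only CPC and water. A separate CPC arm would duplicate the same solution.

I'll calculate log10(control titer / treated titer) for each run and report the mean and spread as the effect of 0.07% CPC, giving lower bounds wherever no virus is detected.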